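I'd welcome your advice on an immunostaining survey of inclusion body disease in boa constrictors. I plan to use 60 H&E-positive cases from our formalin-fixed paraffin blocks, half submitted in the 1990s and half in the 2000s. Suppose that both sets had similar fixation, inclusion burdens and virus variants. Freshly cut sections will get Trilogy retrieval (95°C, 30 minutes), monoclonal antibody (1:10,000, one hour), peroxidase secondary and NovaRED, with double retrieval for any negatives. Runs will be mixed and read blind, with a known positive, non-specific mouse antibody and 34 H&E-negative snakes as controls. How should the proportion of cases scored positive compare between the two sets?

With fixation, inclusion burden and virus variants matched, the main difference I can see is about ten extra years of storage, so I need to ask whether that could erase the epitope. Oxidation and moisture do reduce immunoreactivity over time, and a monoclonal antibody depends on a single site. However, that loss is mostly a problem for cut sections left exposed to air. Tissue inside a paraffin block is much better protected, and many cytoplasmic antigens remain stainable for decades. Cutting fresh sections, after trimming away the exposed face, avoids most of the damage.

How much loss would it take to matter? The target is a dense aggregate of viral nucleoprotein, large enough to see on H&E, and each case is scored simply as positive or negative. An older block would have to lose most of its accessible epitope before its inclusions disappeared against the background. Modest fading could turn strong staining into moderate staining, but it would change the call only in borderline cases, which should be few and similarly distributed.

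I also wonder whether the 1:10,000 dilution and standard retrieval leave too little margin for heavily cross-linked tissue. The dilution alone says little without the stock concentration, and the known positive will show whether it works. Cross-linking depends mainly on time in formalin, which is similar between the sets and does not keep accumulating after embedding. Double retrieval gives masked cases a second chance in both groups, and putting the negative controls through it too will show whether it adds background.

I expect the proportion scored positive to be about the same in the two sets, and probably high in both. The 1990s blocks might stain slightly more weakly or need the second retrieval a little more often, but I would not expect their age to lower the final positive rate appreciably.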